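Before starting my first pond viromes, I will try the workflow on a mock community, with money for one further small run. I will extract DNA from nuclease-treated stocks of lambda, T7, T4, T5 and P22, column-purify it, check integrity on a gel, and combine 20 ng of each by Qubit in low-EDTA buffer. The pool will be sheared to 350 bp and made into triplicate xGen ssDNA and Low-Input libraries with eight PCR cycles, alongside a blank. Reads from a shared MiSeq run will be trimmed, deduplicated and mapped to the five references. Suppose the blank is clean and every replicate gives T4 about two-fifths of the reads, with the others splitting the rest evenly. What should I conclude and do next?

Equal masses should give about 20 percent of the reads each, so 40 percent against 15 means T4 is overrepresented about 2.7-fold. The clean blank argues against reagent contamination, but my triplicates come from one pool and would all inherit any error in making it.

Genome length is tempting, because T4 supplies 169 of the combined 420 kb, almost exactly two-fifths. However, if reads followed length, through equimolar mixing or saturated deduplication, T5 would take about 29 percent and the small genomes about 10 each. The even split rules that out. A preference for AT-rich DNA also fits poorly, since T5, at 39 percent GC, is close to T4's 35 and gains nothing over the others at nearly 50. Host DNA would have to dilute four stocks equally and would leave about half my reads unmapped.

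What sets T4 apart is its glucosylated hydroxymethylcytosine. The added mass is only about a tenth, far too little, and any difficulty copying those bases should cost T4 reads. But Qubit infers mass from dye fluorescence against ordinary DNA. If modified DNA gives only about 40 percent of the usual signal, my 20 ng was really over 50, and the libraries faithfully reported an uneven pool. That is my leading explanation, though I am unsure whether the dye effect is that large. Correcting pond data for this apparent bias could therefore introduce an error.

I will hold the remaining run and measure all five DNA stocks by A260, which should be much less affected by the modification, comparing each with its Qubit value. If the spectra are clean and T4's absorbance-to-Qubit ratio is two to three times the others', I will recalculate the expected shares and take the workflow unchanged to the ponds. If the ratios match, library bias is back in question, and the run goes to the same mock with T4 replaced by an unmodified, amplified copy.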